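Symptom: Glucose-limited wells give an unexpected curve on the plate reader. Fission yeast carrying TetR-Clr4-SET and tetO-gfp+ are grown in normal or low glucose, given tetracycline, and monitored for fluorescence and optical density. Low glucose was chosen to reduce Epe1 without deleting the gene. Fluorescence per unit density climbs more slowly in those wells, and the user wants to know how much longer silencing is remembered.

Most people first normalize each well to its opening reading. That hides any starting difference without making the chromatin equivalent. Low glucose can weaken this reporter's silencing before tetracycline, unlike epe1Δ, even while strengthening silencing beyond a native boundary. Evidence is sparse, so check your own cultures by cytometry without tetracycline, alongside GFP-negative, silenced and unsilenced controls. If low glucose shifts the distribution, report weaker initial silencing and draw no conclusion about memory. If the distributions match, compare release by doublings as well as hours, since slow growth exaggerates persistence.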